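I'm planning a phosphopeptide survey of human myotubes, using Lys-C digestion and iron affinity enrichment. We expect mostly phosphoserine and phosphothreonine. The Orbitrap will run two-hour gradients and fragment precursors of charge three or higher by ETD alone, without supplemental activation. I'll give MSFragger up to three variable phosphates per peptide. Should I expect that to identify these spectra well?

Yes. The thing to ask of any such search is whether the modification survives the measurement, since candidates that carry it add little evidence once it has gone. In HCD around NCE 35, most serine and threonine phosphates do come off, and labile offsets alone find more matches than any of the usual searches with variable phosphate.

That advantage depends on phosphate loss, however, and ETD cleaves the backbone while largely leaving phosphate attached. Your fragments will carry the mass that your search predicts. Keep 79.96633 as a variable modification on S, T and Y, search c and z ions, and filter to 1% FDR as usual.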